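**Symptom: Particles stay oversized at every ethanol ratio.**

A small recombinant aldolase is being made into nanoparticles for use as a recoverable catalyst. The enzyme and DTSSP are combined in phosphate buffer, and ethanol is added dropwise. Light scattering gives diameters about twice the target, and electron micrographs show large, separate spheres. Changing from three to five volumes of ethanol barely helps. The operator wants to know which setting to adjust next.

**Likely cause:** The crosslinker is present while the particles assemble. More DTSSP at this stage can mean larger particles, whereas the solvent ratio tends to matter little, except perhaps near the precipitation threshold. Bridging between clusters is the suspected mechanism, although it is untested.

**Remedy:** Move fixation to after collection.

1. Start with 1 mL of crosslinker-free enzyme at 3 mg/mL in PBS.
2. Add 4 mL of ethanol over four minutes at 600 rpm and room temperature.
3. Collect the cores (15,000 × g, 15 minutes) and sonicate them into 1 mL of amine-free buffer.
4. Stir with 5 mM DTSSP (one hour, 4 °C).
5. Quench with 30 mM Tris (pH 7.4, 15 minutes).
6. Pellet (20,000 × g, 30 minutes, 4 °C) and redisperse by sonication.

**Verification:** Proteins may differ, so compare replicate old and new preparations in one aqueous buffer. Check that a reducing gel shows monomers. Poor recovery may mean that unfixed cores are redissolving, in which case include just enough early DTSSP to preserve them.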